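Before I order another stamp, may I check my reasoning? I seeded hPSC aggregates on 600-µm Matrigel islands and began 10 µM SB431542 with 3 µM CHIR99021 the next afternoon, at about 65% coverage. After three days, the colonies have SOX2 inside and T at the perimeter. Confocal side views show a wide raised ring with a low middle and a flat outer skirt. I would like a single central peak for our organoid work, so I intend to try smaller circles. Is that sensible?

Yes, order the smaller pattern. When markers look right but shape does not, one thing to check is whether the islands were full at induction. Full islands tend to produce colony-wide domes despite normal SOX2 and T patterning. Yours were about 65% covered, which is within the suitable range, and your side views show rings. There is no reason to blame your timing.

Diameter accounts for what you see. Islands of 500–700 µm typically give doughnuts, while those of 200–350 µm give central protrusions. Radial fate patterning occurs at both sizes.

1. Obtain a stamp with 350-µm circles and prepare the Matrigel islands as you normally do. Include a coverslip with the old pattern as a reference.
2. Seed both with aggregates from the same preparation, and feed them the following morning.
3. Inspect that afternoon and start at about the coverage you used before. Look at the new pattern directly, since a different layout can capture cells differently.
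4. Keep SB431542 at 10 µM and CHIR99021 at 3 µM for three days, exchanging the medium each day. The center should become distinct from the edge on day two, and the tissue should rise during day three.
5. Repeat your confocal imaging. On the smaller islands, look for one localized peak surrounded by a flat base. Record the markers separately on colonies set aside for fixation.
6. Free the live protruding colonies gently, without enzymes, and place one in each low-attachment well. Grow them with 20 ng/mL bFGF for six days.

Any live doughnuts you still have are usable, because they also yield polarized organoids. Expect a larger ventral share from them, and keep them apart from the 350-µm group when measuring domain proportions. For the single peak you want, changing the diameter should be enough.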